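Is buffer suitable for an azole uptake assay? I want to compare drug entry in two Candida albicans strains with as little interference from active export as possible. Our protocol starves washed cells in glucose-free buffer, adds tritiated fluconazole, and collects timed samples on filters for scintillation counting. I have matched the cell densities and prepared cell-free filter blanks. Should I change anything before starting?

Your buffer protocol suits this question. Rich medium becomes necessary when you image coumarin-tagged azoles, which can give no visible staining in PBS even in susceptible cells, probably because the cells are not growing. You are counting tritiated fluconazole, and a radiotracer can detect its entry into starved cells. Starvation also suppresses the energy-dependent export you want to exclude. Go ahead, wash the filters quickly and consistently, subtract the blanks, normalize to cell number, and compare the early slopes of the uptake curves.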